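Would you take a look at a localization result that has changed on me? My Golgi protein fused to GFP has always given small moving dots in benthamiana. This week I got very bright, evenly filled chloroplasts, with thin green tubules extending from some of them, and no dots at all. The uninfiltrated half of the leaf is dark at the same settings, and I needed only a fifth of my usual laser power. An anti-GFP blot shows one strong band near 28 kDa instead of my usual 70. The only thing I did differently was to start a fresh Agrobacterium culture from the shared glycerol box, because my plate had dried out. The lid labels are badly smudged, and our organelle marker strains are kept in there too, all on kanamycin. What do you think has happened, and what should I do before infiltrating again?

You almost certainly picked up a plastid stromal GFP marker strain from the shared box. Evenly filled chloroplasts with thin tubules, which are stromules, are its classic pattern, and 28 kDa fits GFP after its transit peptide is removed. Cleavage of your own fusion wouldn't send GFP into plastids, and the dark half of the leaf rules out autofluorescence. Kanamycin would have let either strain grow.

Before infiltrating again, streak the suspect stock and run colony PCR with one primer in your gene and one in GFP, using your original plasmid as a positive control and a marker strain as a negative. Two GFP primers won't distinguish them. Test several colonies in case the stock is mixed.

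The cleanest recovery is to retransform Agrobacterium with your sequence-verified plasmid, which takes two to three days to give colonies, so I'd start today. If you have no plasmid left, try reviving the dried plate with a little LB, or screen the other tubes by the same PCR. Infiltrate a confirmed clone and check that the moving dots and 70 kDa band return.

Set this week's data aside as a probable strain mix-up, and warn the others who use the box. Then freeze duplicate stocks in your own box, with freezer-proof labels on the sides as well as the lids.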